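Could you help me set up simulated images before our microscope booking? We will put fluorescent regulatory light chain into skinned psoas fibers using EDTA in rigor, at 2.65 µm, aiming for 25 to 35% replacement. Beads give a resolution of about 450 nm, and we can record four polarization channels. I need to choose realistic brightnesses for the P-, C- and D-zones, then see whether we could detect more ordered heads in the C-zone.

Make the P-zone brightest, with dimmer C- and D-zones. Equal brightness is the obvious choice, and cross-bridge strain might even suggest extra exchange in overlap. However, access through the crowded rigor lattice seems to be the stronger influence. Half your sarcomere length minus a 1.1 µm thin filament leaves roughly 0.22 µm open on each side of the M-line, including much of the P-zone.

Build several density profiles, ρ, with different degrees of central enrichment. Add 10% nonspecific label and convolve with your bead profile, h. You should get a bright middle that fades outward, possibly without a dark stripe.

Assign orientation independently, as P2 = (3⟨cos²θ⟩ − 1)/2 for probe angle θ to the filament. Simulate its measured value as [h ⊗ (ρ·P2)] / [h ⊗ ρ], with ⊗ denoting convolution. Judge C-zone detectability from this normalized curve after adding realistic noise.

Findings elsewhere are mixed, so fit the actual densities once you have images and compare against even labeling. You could also exchange at a longer length. The bright region should broaden, though that prediction is untested.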